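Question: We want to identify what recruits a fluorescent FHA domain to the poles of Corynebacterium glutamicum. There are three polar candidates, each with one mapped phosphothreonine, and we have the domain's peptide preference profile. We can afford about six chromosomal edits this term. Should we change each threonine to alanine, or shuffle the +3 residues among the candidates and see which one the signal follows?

Best answer: Your second option relies on a preference measured with short pieces carrying over to intact proteins in a cell. Intact partners bring extra surfaces, and they differ in quantity and exposure. Those differences probably explain why binding can stay put when a preferred sequence is relocated.

Shuffling would leave each of your candidates with its own body and, presumably, its own expression level. The true recruiter might keep the sensor while the others gain nothing, and you could wrongly dismiss all three. That behaviour is known from a single streptococcal substrate pair, so in your organism it is a suspicion.

Choose the alanines, because you cannot assume that +3, or even the whole local phosphopeptide, determines an FHA target in vivo. Make the three single mutants and check their shape in your imaging medium. A dominant recruiter should reveal itself by loss of polar signal, even with the others still phosphorylated.

Spend the remaining effort on why it dominates. Model the domain with each full phosphoprotein and look for a contact outside the motif that only the recruiter makes. Mutate its substrate side, its sensor side and both, verifying phosphorylation and sensor levels and watching for aggregates. Also compare domains with different peptide preferences. If they all track that protein, suspect an unusually plentiful or exposed phosphosite.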